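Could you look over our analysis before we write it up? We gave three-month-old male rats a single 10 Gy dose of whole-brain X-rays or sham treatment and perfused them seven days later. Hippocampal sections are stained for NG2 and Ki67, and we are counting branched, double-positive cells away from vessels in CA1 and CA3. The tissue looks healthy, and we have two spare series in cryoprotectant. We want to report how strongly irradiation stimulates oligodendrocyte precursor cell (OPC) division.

Stain a spare series for Ki67, NG2 and Iba1 together, and remove Iba1+ cells from your OPC count. Dividing microglia can label for NG2 even in healthy-looking tissue, and most keep their branches. Avoiding vessels removes pericytes but leaves these cells in. At your dose, age and time point, expect roughly eight times as many dividing microglia as in shams. OPCs respond too, but your present count will tend to exaggerate their response.

1. Process irradiated and age-matched sham sections together. Do not substitute CD68 for Iba1, because it is undetectable in many microglia.
2. Collect confocal stacks at steps of about 0.5 µm. Accept a marker only when it surrounds the Ki67+ nucleus, since NG2+ processes often touch microglia.
3. Score every Iba1+ cell as a microglial cell or macrophage, whatever its NG2 signal. Score nonvascular NG2+/Iba1− cells as presumptive OPCs.
4. Stain your other series for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells should be PDGFRα+.
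5. Report both dividing populations per cubic millimeter, keeping CA1 and CA3 separate and stating the age and time point.

For each group and region, calculate c, the fraction of NG2+/Ki67+ cells that are Iba1+. Then apply this formula:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

The pooled value is the one based on all NG2+/Ki67+ cells. You must measure c yourself, because the share of dividing microglia that label for NG2 is not established. A second blinded counter using your current stain would simply share the bias.

If the spare sections prove unusable, describe your counts as "proliferating NG2+ cells, which may include OPCs and microglia." Even with the correction, you will have measured proliferation, which does not establish a larger OPC population or new oligodendrocytes.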